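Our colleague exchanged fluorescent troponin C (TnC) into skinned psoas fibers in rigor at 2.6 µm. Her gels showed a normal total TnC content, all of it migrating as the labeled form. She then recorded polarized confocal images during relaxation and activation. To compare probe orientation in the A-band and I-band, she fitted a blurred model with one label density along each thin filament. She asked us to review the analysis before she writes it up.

Her model is appropriate. A single density becomes doubtful after partial exchange in rigor, when incoming protein tends to occupy sites outside overlap, probably because they are easier to reach. TnC is then enriched in the I-band, and regulatory light chain near the thick-filament center. Even that pattern is not seen by every group and has to be checked locally.

Here the gels show full occupancy and essentially complete replacement. Whichever sites filled first, all now carry labeled TnC, so differences in access leave no density gradient.

She can proceed as planned. The four polarization channels give P2 = (3⟨cos²θ⟩ − 1)/2, with θ measured between probe and filament axis. She should fit regional values using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where PSF is her measured point spread function, ⊗ is convolution and ρ is constant along the thin filaments. The usual checks are enough: intensity residuals should show no pattern, relaxed P2 should be flat, and the sarcomere average should agree with whole-fiber measurements.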